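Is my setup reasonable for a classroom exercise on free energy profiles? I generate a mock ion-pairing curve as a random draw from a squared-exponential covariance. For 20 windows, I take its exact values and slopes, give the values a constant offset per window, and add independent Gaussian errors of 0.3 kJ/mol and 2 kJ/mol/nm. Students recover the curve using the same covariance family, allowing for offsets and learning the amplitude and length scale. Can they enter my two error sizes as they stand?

Yes, have them fix the noise at your values. Inferring separate noise levels for energies and forces matters with real simulations, where kernel mismatch, numerical error and correlations add to sampling error and can make the learned length scale collapse. Your curve comes from the very kernel family being fitted, and its errors are independent with known sizes, so nothing extra needs absorbing. Students should add 0.3² to the covariance diagonal for values and 2² for slopes, marginalize the offsets, and learn the amplitude and length scale as planned.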